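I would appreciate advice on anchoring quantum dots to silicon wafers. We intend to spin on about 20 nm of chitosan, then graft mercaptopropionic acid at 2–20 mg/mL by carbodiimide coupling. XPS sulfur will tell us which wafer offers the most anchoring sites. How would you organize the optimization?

Establish which films survive before ranking them. With N-acetylcysteine on ultrathin chitosan on gold, 4 mg/mL at pH 6.5 preserves thickness, whereas concentrated baths thin the film and put sulfur on the metal, probably by removing chitosan. Your thiol and substrate differ, so find your own limit.

Start low and check each complete mixture's pH. Run ellipsometry against a buffer-only wafer even where sulfur looks ordinary. Add a wafer given only coupling reagents, which could disguise loss by adding thickness. Exclude thinned films, and put your dots on the remaining one with the most free thiol at 164–165 eV.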